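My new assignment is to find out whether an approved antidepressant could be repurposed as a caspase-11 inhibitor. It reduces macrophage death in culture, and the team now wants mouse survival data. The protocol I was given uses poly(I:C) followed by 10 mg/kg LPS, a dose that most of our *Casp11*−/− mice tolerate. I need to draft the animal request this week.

The request needs *Tlr4*−/− mice too. Despite priming, this challenge may kill only when TLR4 is working, so a drug acting there would fool me. I will titrate around 25 mg/kg LPS in PBS, a tentative figure that needs local confirmation, and pick the lowest dose that consistently drives primed TLR4 knockouts to humane endpoints, watching past 48 hours. Caspase-11 knockouts must retain some benefit, although perhaps only a quarter will live. At that dose, I will ask whether the drug still outperforms vehicle in animals without TLR4.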